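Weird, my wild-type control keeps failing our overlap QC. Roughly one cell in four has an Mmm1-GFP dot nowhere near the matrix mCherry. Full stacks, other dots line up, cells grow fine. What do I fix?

Probably just the QC rule. C-terminally tagged Mmm1, which is anchored in the ER, forms dots away from mitochondria and without its ERMES partners in a minority of cells, even when growth is normal. Whether they reflect aggregation, stress or another function is unknown. At around five dots per cell, one stray in every fourth cell still means about 95% overlap.

Score overlap per dot and set the pass mark from several wild-type replicates. Count only dots on or beside mitochondria as contacts, and report the strays as their own category, since mutants might change their frequency.

To check once, boost the red contrast to look for faint tubules, and acquire both colours at each plane to exclude movement. If the strays remain, add tagged Mdm34 in a spare channel. Expect them to lack it, while dots containing it call for an outer membrane marker to reveal missed mitochondria. If you need a cleaner contact reporter, tag Mdm34 or Mdm12 at the native locus and keep the mCherry. Swapping the tag on Mmm1 may not help, since strays occur with different tags.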